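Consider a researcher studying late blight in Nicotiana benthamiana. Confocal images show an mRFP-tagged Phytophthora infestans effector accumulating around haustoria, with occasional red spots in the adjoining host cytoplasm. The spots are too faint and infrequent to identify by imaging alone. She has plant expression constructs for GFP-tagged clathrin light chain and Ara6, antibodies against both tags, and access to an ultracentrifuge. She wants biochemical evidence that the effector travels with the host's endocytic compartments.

The primary material for this experiment is the 30,000 × g pellet. The small size of coated vesicles suggests discarding it and working at 100,000 × g, but that risks losing most of the recoverable effector. Plant vesicles shed clathrin gradually and still bear it at the early endosome, which probably explains why the bait captures larger, more readily sedimented compartments.

Express each bait in separate leaves. Because few vesicles carry effector, inoculate densely and harvest after three to four days. Homogenize without detergent, remove debris, and centrifuge at 30,000 × g. Keep this pellet, and centrifuge the supernatant at 100,000 × g. Resuspend both pellets without detergent and incubate them separately with anti-GFP beads, giving the first priority if material is scarce.

Blot eluates representing equal amounts of tissue. Compare both total effector and the ratio of effector to captured bait. Crude pellets cannot guide the choice, since both may contain bait and effector without the two sharing a membrane. Effector in the faster pellet may, for example, belong to the pathogen's own vesicles. Endosomal markers are also indecisive, because both captures recover them.

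Four controls complete the experiment. A similarly tagged secreted protein that remains outside host cells should be absent from eluates. Endoplasmic reticulum, Golgi and chloroplast markers, which persist through pelleting and sucrose gradients, should be removed by capture. Effector expressed in the host cytoplasm without its signal peptide should co-precipitate with a known partner but with neither bait. Finally, fluorescent puncta should stain with FM4-64 and disperse in Triton X-100 without loss of bait protein.

The preference for the slower pellet rests on limited, largely qualitative evidence from this host and pathogen, so compare both fractions for each new cargo. Co-purification establishes association, while enclosure requires further evidence such as protease protection.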